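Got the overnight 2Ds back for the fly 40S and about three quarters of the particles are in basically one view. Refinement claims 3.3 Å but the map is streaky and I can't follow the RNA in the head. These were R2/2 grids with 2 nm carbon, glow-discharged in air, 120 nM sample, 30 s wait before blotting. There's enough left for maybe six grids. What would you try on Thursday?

I'd change the surface, since the 40S is probably sticking to the carbon by one face, making that 3.3 Å optimistic.

Make two carbon grids glow-discharged with amylamine, and two treated with 0.01 to 0.1% poly-L-lysine and rinsed well. Keep 120 nM, and try 10 and 30 s waits for each. Use the last two without continuous carbon, at 400 nM or more if you can, with 0.01 to 0.03% fluorinated octyl maltoside in one.

Collect a few hundred movies per condition and compare 2Ds before committing. If none improves, collect at 30 to 40° tilt, which also works on your existing grids, and merge with the current data.

The head also swivels, so expect to need masked classification and local refinement once you have the missing views.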